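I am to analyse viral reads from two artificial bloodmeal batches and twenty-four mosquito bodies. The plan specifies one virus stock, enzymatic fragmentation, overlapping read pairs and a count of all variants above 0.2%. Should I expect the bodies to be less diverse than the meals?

My measure accepts any departure from consensus as biology. With so many chances to depart, mundane noise can supply most of the tally. Crystal screens suffer this way when they seek bound compounds as deviations from an average map, and mobile protein loops flood them with false hits.

My equivalent would be damaged bases. A real bottleneck may lower diversity, but damage confined to the meals would enlarge the drop, or conceal a rise.

Bloodmeals are known to be vulnerable: a batch can show several times the diversity through rare G>U calls, probably from guanine oxidizing in blood before any fragmentation. Before believing a decline, I'll compare the twelve substitution rates across both meals and the co-sequenced bodies at equal depth. If one meal alone is rich in G>U, the other becomes my baseline. If both are, I'll ask for the stock to be sequenced.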